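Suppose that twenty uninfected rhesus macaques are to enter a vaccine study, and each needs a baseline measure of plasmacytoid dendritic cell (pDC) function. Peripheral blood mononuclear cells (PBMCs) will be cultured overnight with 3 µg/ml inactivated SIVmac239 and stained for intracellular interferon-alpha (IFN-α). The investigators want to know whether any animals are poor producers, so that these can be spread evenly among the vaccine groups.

The customary approach lets the response build for several hours before brefeldin A is added, but this drug cannot retain cytokine that has already left the cell. Macaque PBMCs raise IFN-α mRNA several hundredfold within 2 hours and reach their peak near 4 hours. Blocking at 2 to 4 hours appears to reveal more responding pDCs than blocking later, although support for this is anecdotal.

Isolate and stimulate the cells promptly, on the same schedule for every animal. Add brefeldin A to 10 µg/ml at 2 hours and stain at 18 hours. Include unstimulated wells and a positive control of 10 µM CL097, a TLR7 agonist. Expect about two-thirds of pDCs to stain with virus and just over half with CL097.

If staining is weak, divide blood from several animals between immediate processing and a 4-hour hold, then block each portion at 2, 4 or 8 hours. Choose the schedule that raises signal without raising background. Classify a macaque as a poor producer only if its fresh cells remain weak at the best block time.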